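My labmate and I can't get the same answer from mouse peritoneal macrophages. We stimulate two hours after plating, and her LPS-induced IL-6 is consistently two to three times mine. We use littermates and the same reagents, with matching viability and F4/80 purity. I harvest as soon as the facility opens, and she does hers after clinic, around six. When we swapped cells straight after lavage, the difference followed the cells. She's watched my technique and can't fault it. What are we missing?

My best bet is time of day. Peritoneal macrophages have a strong circadian clock, and their IL-6 response to LPS is typically greater around the start of the mouse's active phase than at lights-on. On a standard light cycle, that predicts higher values from your labmate. The cells keep their timing in culture, so the difference would follow them through a swap without affecting viability or purity. You are probably both right.

The quickest test is to trade shifts. Better still, each harvest three or four littermates at both times, keep the interval from lavage to LPS identical, and freeze the supernatants for one ELISA plate. Use separate cages for each session so that the morning collection doesn't disturb the evening mice. If it's timing, the high IL-6 will stay with the evening harvest, whoever does it.

If the difference follows the person, look at what happens before lavage. Transport, waiting in the procedure room and handling raise corticosterone, which can suppress IL-6, so match those and the euthanasia method, and take mice promptly from an undisturbed cage. Also check that morning cage changes don't coincide with your harvests. Failing that, compare adherent cell numbers after washing and the proportions of large and small peritoneal macrophages, using F4/80 intensity and MHC II, since overall purity can hide a different mix.

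Once you've confirmed the timing effect, agree on a harvest window of about an hour, record it as hours after lights-on, and interleave experimental groups within it. If your schedules can't meet, a light-shifted cabinet with about two weeks of acclimatization lets you harvest at the same biological time. Resting the cells overnight won't reliably solve it, because their clocks keep running.

Your existing data should still be usable wherever treatments and controls were harvested together. Analyze them with harvest session as a block, and check that the treatment effect is similar at both times before pooling.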